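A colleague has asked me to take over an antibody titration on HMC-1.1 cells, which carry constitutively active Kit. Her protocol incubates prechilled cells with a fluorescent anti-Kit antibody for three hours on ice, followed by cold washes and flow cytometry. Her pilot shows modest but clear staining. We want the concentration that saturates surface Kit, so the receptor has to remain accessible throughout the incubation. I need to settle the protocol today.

I must keep the cells, antibody and wash buffer cold all the way to the cytometer, just as she does. That is enough to keep the receptor in place.

Three hours with mutant Kit did remind me of the trouble at 37 °C. There, a clathrin inhibitor alone can send Kit through a raft route to degradation, which is the reason for pairing 50 µM Pitstop 2 with 1 µg/mL filipin. Reports on that are mixed, and for a warm experiment I would check the mature band and surface staining myself.

This incubation is on ice, where both uptake routes and delivery to lysosomes effectively stop. There is no traffic to divert, so I have no reason to add either drug.

I will make twofold antibody dilutions, use equal cell numbers, and include the usual background control and viability dye. After washing, I will plot background-subtracted median fluorescence of live single cells against concentration and choose the lowest concentration on the plateau.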